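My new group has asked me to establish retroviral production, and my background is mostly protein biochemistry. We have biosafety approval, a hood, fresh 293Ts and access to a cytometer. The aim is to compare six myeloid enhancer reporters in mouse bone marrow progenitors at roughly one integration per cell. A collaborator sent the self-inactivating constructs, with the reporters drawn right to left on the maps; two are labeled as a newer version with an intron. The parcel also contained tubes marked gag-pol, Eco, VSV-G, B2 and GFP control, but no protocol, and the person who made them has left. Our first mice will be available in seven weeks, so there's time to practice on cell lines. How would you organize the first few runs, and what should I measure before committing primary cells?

Get the GFP control working first. Before starting, sequence the plasmids to confirm that gag-pol matches the backbone, since MLV and HIV components aren't interchangeable. B2 is probably a nodaviral protein that shields double-stranded RNA, which reversed cassettes can generate at the expense of titer. Keep that orientation, because it preserves the reporter's own introns during packaging.

Check the new intron's sequence too. If it faces the same way as the viral genome and contains a reporter-direction polyadenylation signal, it already prevents double-stranded RNA by stopping the reporter transcript in producers. Omit B2 by default for those constructs, since it has nothing to rescue and can lower MLV titer.

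1. In weeks one and two, transfect 70 to 80% confluent six-well cultures with 1.5 µg vector, 1 µg gag-pol, 0.3 µg Eco and 8 µg PEI per well. Change medium next morning, harvest at 48 hours and filter (0.45 µm). Titer dilutions on NIH 3T3s, since Eco won't infect 293Ts. Reserve VSV-G for preparations needing ultracentrifugation.

2. In weeks three and four, compare an old and a new reporter, with 0.3 µg B2 or empty plasmid, in three paired preparations. Titer by genomic qPCR after ten days, because myeloid enhancers may be silent in fibroblasts.

3. In weeks five and six, freeze aliquots of all six and test them in mouse myeloid cells such as 32D.

Before committing marrow, measure post-thaw titer (ideally above a million units per mL), viability, reporter signal and copy number. Check the provirus by PCR: a terminating intron should have spliced out, while a reporter's own intron should remain. Use your first mouse for a dose titration on RetroNectin, aiming for 20% transduction, where about 90% of transduced cells carry one copy.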